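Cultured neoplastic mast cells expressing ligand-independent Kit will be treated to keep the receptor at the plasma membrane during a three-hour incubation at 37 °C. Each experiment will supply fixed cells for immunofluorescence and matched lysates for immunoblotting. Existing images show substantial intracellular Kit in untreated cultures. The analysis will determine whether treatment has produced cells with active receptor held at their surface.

This receptor is internalised continually, and it appears to have a second way in when clathrin-coated pits are unavailable. That route is sensitive to filipin and leads to faster degradation, so three hours of clathrin inhibition alone can deplete the protein we intend to retain.

The test arm will therefore receive 50 µM Pitstop 2 and 1 µg/mL filipin from time zero until harvest. Control arms will receive vehicle or one agent.

For each arm, preservation will be calculated as (mature Kit / p85) divided by the same ratio for vehicle. Only the band near 160 kDa will count, excluding the immature form near 145 kDa. We will declare retention when this value remains near one and imaging places Kit at the plasma membrane. Neither finding will suffice alone.

Protection by the combination is thinly documented and may not generalise, given mixed findings among laboratories. A pilot of all four arms will check for loss with Pitstop 2 and rescue with both agents. Failed rescue will prompt filipin titration with membrane integrity monitoring.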